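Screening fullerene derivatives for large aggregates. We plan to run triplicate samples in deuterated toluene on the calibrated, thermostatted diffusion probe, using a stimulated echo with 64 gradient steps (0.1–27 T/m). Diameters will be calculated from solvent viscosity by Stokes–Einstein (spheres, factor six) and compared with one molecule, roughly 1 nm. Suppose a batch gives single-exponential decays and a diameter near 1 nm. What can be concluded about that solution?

I'd first question the factor of six, because a fullerene is not much larger than toluene. Moving to the slip limit of four would raise a calculated 1 nm diameter to 1.5 nm. That blurs monomers and dimers, but it cannot disguise a 10 nm cluster, which would diffuse roughly ten times more slowly. Convection would likewise have to be severe to hide that difference, which is unlikely with good temperature control and clean exponential decays.

I'd also consider what contributes to the echo. Very large, rigid particles can relax too quickly to appear, and a trace population could be missed. For that to overturn the main reading, much of the batch would have to be invisible colloid. Toluene is generally a good solvent for fullerenes, and nothing described suggests poor dissolution, although a numerical limit on hidden material would require integration against an internal standard.

I would conclude that the dissolved derivative is essentially molecular, with no large aggregates detected by diffusion NMR. I'd report the diameter as approximate, without claiming to exclude dimers or NMR-invisible particles.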